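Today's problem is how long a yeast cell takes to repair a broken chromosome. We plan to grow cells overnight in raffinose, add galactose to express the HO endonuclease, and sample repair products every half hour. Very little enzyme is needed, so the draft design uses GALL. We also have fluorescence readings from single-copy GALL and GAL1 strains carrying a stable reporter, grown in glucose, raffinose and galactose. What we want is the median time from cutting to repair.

Begin by comparing the promoters in raffinose, because your clock assumes that nothing was cut overnight. Subtract reporter-free autofluorescence in each medium, then divide the raffinose signal by fully induced GAL1. Expect GALL to leak more despite being roughly 50-fold weaker when induced, probably because truncation breaks the Gal4 site pair needed for full Gal80 repression. Glucose conceals this. Early cuts give repair a head start, making it look too fast. So use single-copy GAL1, and check for cutting and repair products at time zero and in an uninduced final sample before estimating the median.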